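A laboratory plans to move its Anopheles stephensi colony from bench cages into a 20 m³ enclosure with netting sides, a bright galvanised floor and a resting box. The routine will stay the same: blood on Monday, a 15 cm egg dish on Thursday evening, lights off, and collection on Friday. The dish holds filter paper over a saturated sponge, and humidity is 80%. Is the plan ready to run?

Drying of the paper is the first thing most keepers would query, but the sponge will keep it wet overnight. What has changed is the proportion between the intended site and everything that could be confused with it. Enlarging an enclosure while keeping the same collector makes the collector harder to encounter, and if the background imitates it, animals may stop searching before they arrive.

Here the dish will occupy a fraction of one percent of a reflective floor. The related An. gambiae often lays on such floors in darkness, probably because shiny metal resembles water. If An. stephensi does likewise, Friday's paper will underrepresent the eggs laid, and staff may spend weeks adjusting a feeding routine that was never at fault. For this species that is a suspicion, and it needs testing before the colony depends on the new enclosure.

The practice for An. gambiae is to place the dish near the resting shelter and keep a dim lamp directed at it throughout the night. The laboratory should put its dish by the resting box and alternate lit and unlit collections, using the weakest beam that shows up the dish. Marked areas of floor are cleaned each evening, searched each morning, and their counts scaled to the full area. If darkness is costing eggs and the lamp helps, the dish's share of the total should rise on lit nights. In that case, the all-night lamp belongs in the routine.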